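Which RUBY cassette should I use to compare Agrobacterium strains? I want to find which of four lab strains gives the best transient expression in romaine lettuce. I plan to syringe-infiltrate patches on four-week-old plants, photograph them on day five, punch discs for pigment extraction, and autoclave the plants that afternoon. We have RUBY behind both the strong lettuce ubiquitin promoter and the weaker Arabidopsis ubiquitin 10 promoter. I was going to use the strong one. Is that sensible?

Yes. The time to be wary of that cassette is when you regenerate stable lettuce transformants and need their offspring. Primary transformants that are dark red throughout can grow well and then give little or no selfed seed, and depending on the cultivar they can die before maturity. For that kind of work you would keep paler plants, check seed set, and have wild-type pollen ready.

Your plants go into the autoclave on day five. Nothing has to regenerate, flower or set seed, so those problems have no bearing on your ranking. What you need is a clear signal within a few days, and the strong promoter suits that.

Put the same plasmid in all four strains and adjust the suspensions to the same optical density. Infiltrate all four into separate patches on each leaf, rotate their positions, and repeat across several plants. Include a buffer patch for background. Extract equal-sized discs, read absorbance near 535 nm within the linear range, and compare strains within leaves. Go ahead with the lettuce ubiquitin construct.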